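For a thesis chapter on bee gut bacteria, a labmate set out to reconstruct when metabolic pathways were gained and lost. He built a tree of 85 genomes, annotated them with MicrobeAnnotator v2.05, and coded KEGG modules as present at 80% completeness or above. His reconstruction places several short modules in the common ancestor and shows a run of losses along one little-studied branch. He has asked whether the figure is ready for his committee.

The figure should wait, since annotation could have produced both patterns. That MicrobeAnnotator release assigns a KEGG Ortholog (KO) from any match to a KOfam profile lacking a bit score threshold. Spurious matches scattered across the tree can make a short module look ancestral.

His first job is to pull the thresholdless KOs from his release's metadata and purge them from every genome. A hit may return only if it scores at least as well as the weakest of the sequences used to build that profile. An e-value filter alone could admit relatives with other functions. Without rescoring, modules that rely on these KOs should be coded as unknown.

The losses may reflect divergent proteins falling short of ordinary thresholds. Keeping the calls that pass, he should search the unannotated proteins again without filtering and collect hits at half the threshold or better, with e-values no higher than 1e-5. A protein is assigned only when that collection names a single KO.

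He can then rebuild the matrix from each protein's lowest e-value accepted hit and repeat the reconstruction. Recovered proteins may act on related substrates, so pivotal calls need alignment and gene neighborhood checks.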